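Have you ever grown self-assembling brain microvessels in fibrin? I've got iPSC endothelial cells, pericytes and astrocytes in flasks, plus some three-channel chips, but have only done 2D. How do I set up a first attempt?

I haven't worked at a bench myself, but the usual approach is to mix all three cell types in fibrin in the centre channel and feed from the sides. Check your endothelial cells first. The high-TEER, retinoic acid type are partly epithelial and form vessels poorly, so you want cells strongly positive for CD31 and VE-cadherin. Run a HUVEC control if you can.

Aim for final concentrations of 6 million endothelial cells, 1 million pericytes and 1 million astrocytes per mL. Dissolve fibrinogen at 6 mg/mL clottable protein in PBS at 37 °C without vortexing, then filter it. Resuspend the cells at twice their final density in cold medium with 4 U/mL thrombin. Working one chip at a time, mix 10 µL of each and inject gently straight away, stopping before the gel spills into the side channels. Practise with cell-free gel first, as you only have seconds.

Let it set for 15 minutes in a humid box at 37 °C. Fill the sides with EGM-2MV containing your astrocyte growth supplement, plus 50 ng/mL VEGF for the first four days. Change it daily, leaving one side fuller to drive flow through the gel. Around day two to four, coat the side channels with fibronectin and add endothelial cells at about 2 million per mL, tilting them against the gel to help the vessels open into the channels.

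Expect cords by day two or three and lumens around day seven. Test by adding fluorescent 70 kDa dextran to one side, which should fill the vessels and reach the other, then fix and stain for CD31, PDGFRβ and GFAP.

I'd load six to eight chips across two endothelial densities, say 6 and 10 million per mL, since thin, disconnected cords usually mean too few cells. If the gel dissolves, add aprotinin, and if it pulls away from the walls, halve the pericytes.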